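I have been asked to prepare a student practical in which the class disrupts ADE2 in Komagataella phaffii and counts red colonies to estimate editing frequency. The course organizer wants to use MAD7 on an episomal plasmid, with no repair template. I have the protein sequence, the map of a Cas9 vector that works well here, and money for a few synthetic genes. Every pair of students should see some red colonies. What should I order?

My first thought is to imitate the Cas9 map, with human codons and an SV40 nuclear localization signal. But MAD7 built that way usually makes almost no mutants in this yeast, and the class would be staring at white plates. I will order full-length MAD7 without its stop codon, followed in frame by the K. phaffii Set7 signal and a stop, leaving SV40 out.

That settles only half of the pair. Human-codon versions carrying Set7 can edit anywhere from a minority of colonies to most of them, although they encode the same protein. I need the exact DNA of a version validated with Set7, with vendor optimization switched off. If I cannot get it, I will compare several versions or use the developer's E. coli-optimized gene. Host codons are no safe shortcut, since they can fail entirely with Set7.

These preferences rest on one locus in one vector system. Before term, I will target GUT1, score 40–70 random colonies for poor glycerol growth, and sequence several. Then I will try several ADE2 guides with the best construct.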